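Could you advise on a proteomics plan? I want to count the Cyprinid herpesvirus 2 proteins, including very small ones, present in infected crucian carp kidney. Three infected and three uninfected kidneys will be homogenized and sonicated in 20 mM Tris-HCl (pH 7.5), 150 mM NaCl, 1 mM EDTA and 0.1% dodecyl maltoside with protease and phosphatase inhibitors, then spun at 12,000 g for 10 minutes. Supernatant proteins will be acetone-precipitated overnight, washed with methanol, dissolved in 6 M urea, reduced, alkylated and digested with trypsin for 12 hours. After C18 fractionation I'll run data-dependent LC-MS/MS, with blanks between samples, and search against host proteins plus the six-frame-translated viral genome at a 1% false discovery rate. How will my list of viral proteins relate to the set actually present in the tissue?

This workflow identifies a protein only if it dissolves, survives precipitation and yields a peptide that the instrument selects. Neutral saline with 0.1% dodecyl maltoside is a mild extractant. It releases soluble proteins and some membrane proteins, but aggregates and material bound to chromatin or the cytoskeleton can leave with the pellet, and adding urea afterwards cannot recover them.

Would those losses matter for your count? They would, particularly for the small proteins you want. Short polypeptides can precipitate poorly in acetone or be lost in the methanol wash, and a 50-residue protein may offer only one or two usable tryptic peptides, or none. Data-dependent acquisition then favours abundant host peptides. Fractionation eases that competition, but replicate fish cannot make up for losses that recur in every preparation.

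Your list will therefore be an incomplete, biased subset, favouring abundant, soluble and larger viral proteins. Report the count as a lower bound for this method, and do not treat a missing protein as absent. It may also include a few false matches, since a global 1% false discovery rate does not guarantee that rate among novel ORFs.

For better coverage, split each kidney and add a strongly denaturing SDS extraction, plus an acid extraction with small-protein enrichment and no acetone step. Use a second protease, pool the identifications, and verify novel single-peptide hits against synthetic peptides and your uninfected samples.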